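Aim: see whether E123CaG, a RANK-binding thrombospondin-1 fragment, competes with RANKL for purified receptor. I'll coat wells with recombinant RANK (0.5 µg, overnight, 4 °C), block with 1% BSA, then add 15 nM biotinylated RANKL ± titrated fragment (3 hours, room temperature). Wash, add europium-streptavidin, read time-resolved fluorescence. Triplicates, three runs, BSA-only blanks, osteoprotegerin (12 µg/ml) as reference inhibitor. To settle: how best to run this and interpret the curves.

The straightforward reading is that europium signal measures bound RANKL, so a dose-dependent fall means the fragment interferes with its binding to RANK. Osteoprotegerin, which sequesters RANKL and is in molar excess here, should bring the signal close to the blank.

Could fixing RANK to plastic change that answer? Adsorbed receptor cannot diffuse or cluster as it does in a membrane, and some molecules will have their binding sites buried. That would matter if coating destroyed the binding surface, or if the question concerned receptor clustering. But competition for purified receptor only requires folded, accessible sites, and a good RANKL signal that osteoprotegerin abolishes is evidence that they are present. Buried sites lower the signal equally with and without fragment, so that loss drops out on normalization. Immobilization is no reason to change the format.

For each run, titrate the fragment in about ten threefold steps, from roughly 0.5 nM to 10 µM if solubility allows, keeping the buffer constant. Add it together with RANKL, since the trimeric ligand is slow to leave once bound. Put RANKL-only wells, blanks and osteoprotegerin on every plate, and keep washes brief and uniform. Subtract the blanks, set RANKL alone to 100%, average the triplicates and fit a four-parameter curve to each run. Report the IC50 and maximal inhibition, with their spread across the three runs.

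A curve falling to the osteoprotegerin level is consistent with competition, while a clear plateau above it indicates partial interference. A flat curve with a working reference means no detectable competition over that range. The IC50 applies at 15 nM RANKL and is not itself a dissociation constant.

The straightforward reading holds: a reproducible, dose-dependent loss of signal means that E123CaG inhibits RANKL binding to purified RANK.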